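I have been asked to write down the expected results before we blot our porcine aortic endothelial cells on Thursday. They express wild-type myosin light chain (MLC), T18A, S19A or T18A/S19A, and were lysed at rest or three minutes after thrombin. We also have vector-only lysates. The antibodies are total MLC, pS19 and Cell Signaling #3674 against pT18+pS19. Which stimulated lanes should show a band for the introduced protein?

Going by its name, I would give #3674 a band in wild type alone. But S19A can still be phosphorylated at T18, and on immunoblots this antibody detects that singly phosphorylated mutant. My prediction is therefore **bands for wild type and S19A, and none for T18A or T18A/S19A**. The pS19 antibody should detect wild type and T18A.

Clean di-phospho specificity in native lysates wouldn't change my mind, since their mono-phosphorylated MLC mostly carries pS19. Neither would the near absence of staining in S19A cells by immunofluorescence. Each mutant needs checking in each assay.

An ordinary gel can't count phosphates, so I'll also run 10% gels with 30 μM Phos-tag and 60 μM MnCl2. Before transfer, they get 30 minutes in transfer buffer with 2 mM EDTA and 15 minutes without. On parallel blots, the S19A signal should align with the middle, one-phosphate band of total MLC. The vector lanes will identify endogenous protein.

I won't predict intensity. The evidence covers one antibody in this cell type, and poor T18 phosphorylation could leave the band faint or absent.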